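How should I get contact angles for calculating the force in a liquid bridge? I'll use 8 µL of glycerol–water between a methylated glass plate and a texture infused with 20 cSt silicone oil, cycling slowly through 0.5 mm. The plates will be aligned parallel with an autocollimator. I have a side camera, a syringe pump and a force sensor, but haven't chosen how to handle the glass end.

Tilt often spoils these calculations by making the bridge asymmetric, but your alignment deals with that.

The harder issue is that only one of your surfaces is built to hold a lubricating film, while both are exposed to the lubricant. Where oil wets a surface only partly, it can accumulate along the contact line and restrain it. Motion then goes to whichever contact offers less resistance.

For you, oil will cloak the bridge and reach the glass. Assigning that plate either its dry angles or a single slippery angle will underestimate the swing and distort the calculated force.

Measure the angle in place, at every height. Expect the oil to roughly double the glass's range, to around 30°, with no advancing or receding plateau. A pinning ridge is the probable reason, although it may be too small to see. The infused end will do almost all the sliding, at a nearly constant angle.

Extract angle θ, contact radius R and the signed principal curvature radii R₁ and R₂ separately at each plate. Get γ from an oil-cloaked pendant drop, expecting nearer 50 than 67 mN/m. Then evaluate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) frame by frame, and check it against your sensor on both stretching and compression.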